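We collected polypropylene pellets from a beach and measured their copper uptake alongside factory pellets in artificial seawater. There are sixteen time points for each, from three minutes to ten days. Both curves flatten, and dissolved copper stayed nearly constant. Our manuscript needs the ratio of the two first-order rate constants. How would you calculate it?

Allow for the fast initial diffusion into the pellets before taking any ratio. Otherwise, a respectable-looking exponential through the origin can yield constants several times too large. These errors differ between materials, so your ratio could land on the wrong side of one.

First, remove (0,0) from both datasets, since it pulls the fit back toward that bias. Next, estimate all three parameters in q = qe − (qe − q0)exp(−kt), where qe is final copper loading and q0 represents the quick early gain. Finally, check the earliest residuals for trends, then divide the beach k by the factory k.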